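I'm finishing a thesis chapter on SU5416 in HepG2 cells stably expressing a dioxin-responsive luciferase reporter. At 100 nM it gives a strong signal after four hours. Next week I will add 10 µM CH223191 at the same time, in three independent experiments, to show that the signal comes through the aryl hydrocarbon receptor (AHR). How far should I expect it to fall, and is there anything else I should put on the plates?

Expect it to fall very little. The combination will probably sit near SU5416 alone and far above vehicle. I would plan on 80 to 100% retention, although that is a guess. CH223191 blocks TCDD well but works poorly against SU5416 in short hepatoma assays. Having a hundred times more antagonist ignores that selectivity, and also ignores potency, as your dose may already saturate the receptor.

Support for this is limited, and not every lab sees the same thing, so let your own plates settle it.

Begin with an SU5416 dose response and time course. Keep your early reading, since induction may be gone by 24 hours.

Then add a CH223191 dilution series against both 100 nM SU5416 and 1 nM TCDD, with vehicle and antagonist-only wells at matched solvent. TCDD is the control that shows the antagonist works. If it isn't inhibited, troubleshoot before interpreting anything.

Follow with an SU5416 series, with and without 10 µM antagonist, extending below the EC50. If only low doses are inhibited, higher ones are probably outcompeting the antagonist. If the curve hardly moves while TCDD is blocked, ligand selectivity is the likelier explanation.

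Report the retained fraction, (combination − antagonist alone) / (agonist alone − vehicle). Three experiments will rarely resolve a small drop. For 80% power at 5% significance you need roughly 16 × (SD / difference)² per group, which is 16 when the drop equals your SD. If you stay with three, give the confidence interval and don't write "no inhibition".

Most importantly, start obtaining AHR-knockout cells now. Compare them with parental or receptor-restored cells, and confirm with ARNT-deficient cells or competitive binding. SU5416 depends on both AHR and its partner ARNT, so its signal should disappear without either. That result can support your chapter even if the antagonist does almost nothing.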